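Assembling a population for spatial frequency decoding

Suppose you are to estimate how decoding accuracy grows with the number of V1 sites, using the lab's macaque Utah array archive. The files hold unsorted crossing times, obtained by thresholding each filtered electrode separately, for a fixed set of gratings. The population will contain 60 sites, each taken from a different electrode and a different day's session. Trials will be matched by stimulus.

Use the stored crossings as they are. When channels on these arrays are recorded together and thresholded without whitening, many crossings coincide within ±0.5 ms and count correlations are broadly higher. An analysis of that shared variability calls for whitening the continuous voltage before detection. Here, every site comes from a different day, so no two can share a voltage event, whatever causes the coincidences within a session.

1. Confirm that the gratings and presentation times match across sessions. Responses can only be pooled under one label if they were evoked by the same stimulus.
2. Apply the usual exclusions for broken fixation and unstable recording. Fix these criteria beforehand so that decoding performance cannot influence them.
3. Count crossings in the same window after stimulus onset at every site. This keeps the responses comparable.
4. Divide each site's trials into training and test sets. Doing so before any resampling keeps one trial from appearing in both.
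5. Within each set, build a population vector by drawing one trial of the same grating from every site. Use equal numbers of vectors for each grating so that the decoder gains nothing by favouring a common class.
6. Standardize each site using its training mean and standard deviation, fit the decoder, and score it on the test vectors. Keeping test data out of the scaling prevents leakage.
7. Repeat over random splits and site subsets at each population size. This shows how much the curve depends on which trials and sites were drawn.
8. Run the same procedure with shuffled stimulus labels. That supplies the chance level for comparison.
9. Describe the result as pseudo-population accuracy, since the construction leaves out simultaneous trial-to-trial covariation.

Go ahead with the archived spike times and plot accuracy against the number of sites.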